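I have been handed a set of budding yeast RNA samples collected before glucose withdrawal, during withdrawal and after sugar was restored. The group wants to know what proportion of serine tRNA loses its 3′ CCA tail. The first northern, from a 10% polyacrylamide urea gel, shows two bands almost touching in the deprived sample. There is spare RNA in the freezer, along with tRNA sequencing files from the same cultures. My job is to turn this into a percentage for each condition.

Everything depends on which band goes in the numerator, and position cannot tell me that. Threonine tRNA from starved Trypanosoma brucei runs more slowly without its tail on 8% polyacrylamide with 7 M urea, even though it is three nucleotides shorter. Residual folding is a possible but unproven explanation. I cannot assume either order for a different tRNA, organism and gel, so I will establish it myself.

1. I will run all three conditions in adjacent lanes and probe the tRNA body, noting which band appears with deprivation and fades with recovery.

2. I will count reads with complete, partial and missing tails. The tail is added after transcription, so my reference must include it even though the genome does not. Library bias means I can compare trends with the blot, but not exact percentages.

3. I will do the decisive experiment on the ends. After deacylating the RNA, I will ligate an adapter with a splint that requires a complete tail, keeping a no-ligase control. The band that shifts is intact. Alternatively, I can supply CCA-adding enzyme with CTP and ATP. The trimmed band should then join the mature one, whether that takes it up or down.

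4. I will rule out other identities. A band caused by charging should collapse after mild alkaline treatment, and a precursor should hybridize to a leader or trailer probe.

5. I will run matched transcripts with and without the tail. They are more informative than a ladder, but count only as support because they lack native modifications.

If the end test, reads and time course agree, I will calculate 100 × trimmed / (trimmed + intact) for each lane, leaving out any tRNA halves farther down. If they disagree, the bands stay unassigned, since swapping them would turn a mostly intact pool into a mostly trimmed one.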